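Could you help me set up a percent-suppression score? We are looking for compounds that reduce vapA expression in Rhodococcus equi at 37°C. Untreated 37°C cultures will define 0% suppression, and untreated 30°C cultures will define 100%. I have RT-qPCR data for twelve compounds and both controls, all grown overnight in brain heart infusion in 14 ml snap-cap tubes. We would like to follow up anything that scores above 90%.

Check your 100% mark before scoring anything. Those tubes are presumably plastic, which can switch vapA on at 30°C and raise its mRNA by tens of times. A compound that leaves a third of the transcript could then appear completely effective.

Regrow both controls in glass, starters included, and expect roughly a hundredfold contrast. Alongside, grow 30°C cultures in several tubes from your original lot, matching fill and shaking. Another lot cannot stand in, because lots differ. If your tubes exceed glass beyond replicate variation, repeat the compound series in glass before choosing hits.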